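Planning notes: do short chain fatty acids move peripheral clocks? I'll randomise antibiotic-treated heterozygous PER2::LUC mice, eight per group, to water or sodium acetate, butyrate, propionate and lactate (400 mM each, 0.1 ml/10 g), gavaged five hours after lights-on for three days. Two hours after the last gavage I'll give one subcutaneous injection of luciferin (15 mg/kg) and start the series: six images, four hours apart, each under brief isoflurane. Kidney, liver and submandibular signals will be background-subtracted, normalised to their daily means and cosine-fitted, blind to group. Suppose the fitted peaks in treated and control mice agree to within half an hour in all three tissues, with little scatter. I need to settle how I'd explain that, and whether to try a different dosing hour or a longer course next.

Luciferase reports PER2 abundance only when substrate is comparable between images. Subcutaneous luciferin peaks within tens of minutes and is largely cleared within a few hours. With one injection, my first image, at ZT7, will be bright and the other five will be near background. Normalising to the daily mean preserves that shape, so every cosine fit will peak near the first image, whatever the clock is doing.

Could the reporter itself misrepresent the clock? It is a fusion expressed from the native Per2 locus and tracks PER2 well when supplied with substrate, so a second reporter would not address the fault.

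The tight agreement would therefore reflect shared luciferin clearance and say nothing about whether the fatty acids shift phase. Raw counts should confirm this by collapsing after the first image and never recovering. I won't change the dosing hour or lengthen the course yet. I'll keep the regimen, inject luciferin before each of the six images, and image after the same short delay every time.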